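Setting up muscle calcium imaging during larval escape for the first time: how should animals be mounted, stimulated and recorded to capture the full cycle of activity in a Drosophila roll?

I'd let second instars roll in a shallow, water-filled chamber, trigger them optogenetically, and record two colors on a low-power widefield scope. They need room to bend and rotate, so don't glue or squash them.

1. Express GCaMP6f and mCherry in muscle with Mef2-GAL4. Put CsChrimson in nociceptors or Goro neurons using LexA, so it stays out of the muscles. For the full cycle I'd pick Goro, which can give views of both contraction and relaxation. Larvae roll toward nociceptive input, so lighting nociceptors from the objective side tends to show muscles contracting into the C-bend, with relaxation hidden on the far side.
2. Rear larvae in darkness at 25°C on 0.5 to 1 mM all-trans retinal, keeping some siblings without retinal as controls.
3. Rinse a larva and mount it in water under a coverslip, with spacers slightly thicker than its body. Start around 0.5 mm. An agarose well about two body lengths across keeps it in view.
4. Use a 2x to 4x objective, aiming for 50 fps with exposures of 5 to 10 ms to limit blur. Capture both colors simultaneously through an image splitter, since sequential frames won't align.
5. Keep excitation dim, because both imaging wavelengths can activate CsChrimson. Find a level at which larvae still crawl normally.
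6. Record 5 seconds of baseline, 3 to 5 seconds of 630 to 660 nm light, and 10 seconds of recovery. Start near 0.1 mW/mm² and increase until rolling is reliable, checking for LED leakage into the mCherry channel. Rest animals for two minutes between trials.
7. Aim for several complete rolls from each of about ten larvae, using the dorsal tracheal trunks to track rotation. Sort rolls by whether the visible muscles enter or leave the bend, and check early that you have both views, since a mix of clockwise and counterclockwise rolls doesn't guarantee it. Plot each muscle's background-subtracted GCaMP/mCherry ratio and length against roll angle, since shortening alone brightens fibers.

Widefield loses muscles as they rotate out of focus, so you'll have to assemble the cycle from contracting and relaxing views. To follow individual fibers all the way around, use fast volumetric light-sheet imaging such as SCAPE. If the imaging light keeps triggering escape, switch to dTrpA1 and warm to about 30 to 32°C, accepting looser timing.

Record some crawling in each animal too, as it makes an excellent positive control.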